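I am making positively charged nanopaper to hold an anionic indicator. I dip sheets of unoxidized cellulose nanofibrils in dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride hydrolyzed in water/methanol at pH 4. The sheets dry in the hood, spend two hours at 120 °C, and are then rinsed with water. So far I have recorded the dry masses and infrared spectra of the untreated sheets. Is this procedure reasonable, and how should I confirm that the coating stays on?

Your procedure is reasonable, and you can keep the bath at pH 4. That pH causes trouble when fibrils are washed before drying and curing, probably because the silane has condensed too little to stay behind. Your sheets reach the oven before their first rinse. The silane they pick up remains as the solvent evaporates, and heating can then condense it in place.

Proceed with the conventional treatment.

1. Set aside control sheets, and take them through every step using a bath without silane.
2. Prepare a fresh bath at your usual concentration and confirm pH 4. Keep the hydrolysis time the same between batches.
3. Immerse each sheet for a fixed time and drain it in a consistent way, so that liquid pickup is comparable.
4. Dry the sheets fully in the hood, so that the methanol is gone before heating.
5. Cure them for two hours at 120 °C as planned.
6. Rinse thoroughly with water and then ethanol to remove loose material. Dry them under the conditions used for the initial weighing.
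7. Calculate percentage mass gain as 100 × (final mass − initial mass) / initial mass, and subtract the corresponding change in the controls.
8. Record infrared spectra at several spots on both faces, looking for alkyl bands near 2850 and 1467 cm⁻¹.
9. Measure surface zeta potential if you can. Coated sheets should be positive where controls are negative. Then apply your indicator and compare how well the two sets hold it during rinsing.

If the bands and charge persist through another ethanol wash, you can describe the coating as resistant to that washing. These checks cannot distinguish covalent attachment from deposited polysiloxane. If coverage is patchy, examine wetting and drainage first. Should the indicator require prolonged exposure to alkali, test that durability separately.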